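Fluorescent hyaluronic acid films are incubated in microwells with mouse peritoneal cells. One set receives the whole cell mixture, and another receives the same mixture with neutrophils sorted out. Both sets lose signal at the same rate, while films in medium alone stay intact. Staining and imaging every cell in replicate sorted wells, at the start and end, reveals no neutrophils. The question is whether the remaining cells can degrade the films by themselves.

Compare the rates directly and conclude that the remaining cells suffice in this culture. To see why, write the degradation rate as k = b + f(N), where b comes from other cells and f(N) from N neutrophils. If f levels off at low N, a large depletion barely changes k. That possibility matters in animals, where surviving neutrophils keep entering implants, and calls for oxidative burst knockouts and ablation with recovery. These wells contain no neutrophils and have no blood supply to deliver any. Since f(0) = 0, the sorted wells measure b.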